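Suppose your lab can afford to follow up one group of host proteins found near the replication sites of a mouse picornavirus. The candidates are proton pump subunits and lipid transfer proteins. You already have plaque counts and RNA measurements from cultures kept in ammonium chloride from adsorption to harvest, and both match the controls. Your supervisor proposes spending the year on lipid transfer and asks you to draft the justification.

Look at what that choice rests on. Dropping the pump assumes that acidification does not matter, and your cultures show only that yield survives one way of giving the drug. The identical concentration, introduced while the virus is multiplying fastest, can bring titer and RNA down steeply. Having two readouts agree offers no protection, because both came from the same schedule.

We do not know how many viruses behave like this, so check yours before committing a year. Map one synchronized growth cycle. Then begin treatment in different dishes after adsorption, ahead of the exponential climb, halfway up, at the top and on the plateau. Handle controls alike, harvest everything together, and compute log10(treated/control) for each readout.

Now you can rank the projects. If a later start inhibits growth, keep the pump on the list, and use bafilomycin and vesicle pH measurements to see whether acidity explains it. If no start inhibits growth although the vesicles are demonstrably neutralized, you have your justification for choosing lipid transfer.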